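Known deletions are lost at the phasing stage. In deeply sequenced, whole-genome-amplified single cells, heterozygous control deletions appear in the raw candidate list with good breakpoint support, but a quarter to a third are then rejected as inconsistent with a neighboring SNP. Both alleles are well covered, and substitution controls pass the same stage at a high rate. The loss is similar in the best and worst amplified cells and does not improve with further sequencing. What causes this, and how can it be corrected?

The likeliest cause is that the phasing step demands perfect linkage while misreading a few deletion-bearing reads as reference. Reads ending near a breakpoint or within a repeat are often wrongly clipped or aligned without a gap. The linked SNP allele then appears with both deleted and intact sequence, and one such read fails the site. Substitutions largely escape this ambiguity, and a systematic scoring error would not improve with depth or amplification quality.

To confirm, run the same controls through phasing in unamplified bulk DNA and inspect the conflicting reads at about twenty rejected sites. A similar loss in bulk places the fault in the analysis.

Correct the scoring by realigning reads to both the reference and the reconstructed deletion allele. Assign an allele only when a read clearly favors one and extends about 10 to 20 bases beyond any microhomology or repeat. Treat everything else as uninformative, and count overlapping mates once. Left-align the deletions too, because equivalent gaps at different coordinates can be scored as disagreements.

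Some misplaced reads will remain, so tolerate one reference read on the deletion haplotype, but no deletion reads on the other. Control the extra chimeras with a per-cell support threshold. Fit candidates per phaseable position at each read count as a constant (true deletions) plus an exponential decay (errors), and choose the lowest threshold giving under 10% estimated false calls.

If failures persist only in amplified cells and cluster in tandem repeats, polymerase slippage is likely, and those sites need a separate tolerance or exclusion.

The best tolerance may vary with depth and chemistry, so verify on fresh controls that allowing one conflict improves retention without a surge in cell-specific calls. If the caller cannot be changed, correct burden estimates using control recovery matched for size and repeat context.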